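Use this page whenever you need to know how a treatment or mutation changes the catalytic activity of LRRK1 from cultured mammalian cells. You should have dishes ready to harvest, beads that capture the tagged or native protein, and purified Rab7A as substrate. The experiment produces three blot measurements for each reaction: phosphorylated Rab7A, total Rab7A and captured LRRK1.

1. Make the lysis buffer with 0.3% (w/v) CHAPS. This choice matters most, because the familiar 1% Triton X-100 lowers activity without lowering recovery. CHAPS preserves something closer to recombinant activity, as does 1% digitonin at greater expense.
2. Add fresh phosphatase and protease inhibitors, then lyse, clarify and capture in the cold to limit dephosphorylation and degradation.
3. Wash twice in HEPES buffer containing 500 mM NaCl, once at 150 mM and once in kinase buffer to remove contaminants. Omit Triton here too.
4. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for 30 minutes. Include kinase-inactive LRRK1 to establish background.
5. Report (phospho-Rab7A / total Rab7A) / LRRK1 signal, which corrects for unequal capture.
6. In any new system, try the detergents side by side against recombinant enzyme, since the evidence behind step 1 is preliminary.
7. If you only need cellular phospho-Rab7A, use Triton. CHAPS and digitonin solubilize about half as much Rab7A, so band intensities from different detergents are not interchangeable.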